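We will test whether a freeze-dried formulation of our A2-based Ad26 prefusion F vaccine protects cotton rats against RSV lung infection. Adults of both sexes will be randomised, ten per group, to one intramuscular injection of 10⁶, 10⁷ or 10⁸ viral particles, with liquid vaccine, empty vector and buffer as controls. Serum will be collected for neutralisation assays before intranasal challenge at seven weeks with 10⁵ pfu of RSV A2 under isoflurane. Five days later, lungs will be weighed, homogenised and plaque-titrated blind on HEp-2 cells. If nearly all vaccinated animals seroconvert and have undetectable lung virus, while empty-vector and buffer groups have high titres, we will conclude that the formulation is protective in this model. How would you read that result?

Undetectable lung virus is informative only if the challenge worked and the assay could have recovered virus. High titres in both negative control groups would establish those points. Day five is near the usual peak of replication in cotton rat lungs, so natural clearance is an unlikely explanation. Nonspecific stimulation by the adenovirus should have faded by seven weeks, and the empty vector tests for it directly.

Antibody carried into the homogenate could neutralise some virus after collection and exaggerate the reduction. However, these lungs would have been exposed to the same antibody throughout five days of infection. For the artefact to explain the whole result, antibody would have to erase a high titre in the tube while doing little in the animal, which is implausible. It is a reason to distinguish undetectable infectious virus from sterilising immunity, which is not being claimed.

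Complete protection at every dose would put the assay at its floor. That could hide a substantial loss of potency on freeze-drying, so the result would not show equivalence to the liquid vaccine or identify a minimum dose. The proposed conclusion requires neither, because it rests on the comparison with empty vector and buffer.

The challenge strain matches the vaccine antigen, making this a favourable test that says little about other strains. Likewise, lung titres do not measure nasal protection or lung pathology. These limits fall outside the stated question about lung infection in this model, while neutralising antibody before challenge would independently support a specific immune response.

I would go ahead as planned and read that result as strong evidence that the freeze-dried formulation protects cotton rats against RSV A2 lung infection at the doses and interval tested. I am confident in that reading, and the risk of an artefact producing the whole pattern appears low.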